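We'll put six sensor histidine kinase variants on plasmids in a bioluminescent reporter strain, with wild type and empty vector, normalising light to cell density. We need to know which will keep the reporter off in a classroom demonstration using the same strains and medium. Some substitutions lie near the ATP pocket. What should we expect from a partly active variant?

Slow growth could mimic repression, but normalising to density covers that.

You are reading an end result, and those can hold steady after the activity behind them has dropped. Platelets with partly inhibited myosin pull weakly yet look normal, probably because building their shape takes little motor activity. Similarly, a much weakened kinase can repress fully, so clearing a residue of any catalytic role takes an autophosphorylation assay.

But masking only misleads if you infer enzyme activity from the light. Your question concerns the light itself, under the very conditions you'll use.

Expect that a partly active variant may be as dark as wild type, in which case it serves perfectly well. Run the reporter as planned, choose the dark strains, and record them as sufficient for reporter control.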